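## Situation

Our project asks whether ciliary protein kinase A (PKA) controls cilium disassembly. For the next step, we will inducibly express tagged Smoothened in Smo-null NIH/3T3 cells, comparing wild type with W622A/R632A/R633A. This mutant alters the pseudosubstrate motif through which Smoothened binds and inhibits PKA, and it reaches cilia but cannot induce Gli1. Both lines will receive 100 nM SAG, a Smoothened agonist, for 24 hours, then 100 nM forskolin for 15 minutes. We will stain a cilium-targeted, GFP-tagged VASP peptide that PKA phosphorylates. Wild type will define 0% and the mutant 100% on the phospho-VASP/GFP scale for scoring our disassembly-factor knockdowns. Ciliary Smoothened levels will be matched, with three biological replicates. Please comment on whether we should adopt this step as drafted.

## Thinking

The proposed scale requires the mutant to leave ciliary PKA substantially more active than wild type does. The supporting evidence is its failure to induce Gli1, but that is a downstream transcriptional result. Phosphorylation of this reporter has not been compared between the lines.

If the mutant still suppressed the reporter, how would it do so? From general knowledge of Hedgehog signalling, activated Smoothened can couple to Gi and promotes removal of the cAMP-raising receptor GPR161 from cilia. Neither activity obviously requires the pseudosubstrate motif. After 24 hours of SAG, both lines could therefore have low ciliary cAMP. Gli1 induction could still fail because protecting GLI requires direct sequestration of the remaining catalytic subunits, a more demanding task than lowering bulk phosphorylation of a peptide.

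The opposing account is that forskolin overrides these routes, leaving direct inhibition as the only difference. That would be more persuasive at a saturating dose. At 100 nM, forskolin is a mild stimulus that should remain sensitive to Gi and to the loss of Gs input. Direct inhibition is also stoichiometric, so its effect on the reporter depends on how much Smoothened is available relative to PKA. Substantial suppression in both lines seems at least as plausible as a wide separation, and somewhat more so under these conditions, although laboratories report mixed results on whether such a mutant still suppresses the reporter.

Unequal trafficking and reporter abundance are lesser concerns, since ciliary Smoothened is matched and the signal is divided by GFP. Neither measure, nor replication, would create a missing difference. If the anchors lie close together, every knockdown score is divided by a small, noisy number, and modest changes become enormous percentages.

The step should not be adopted as drafted. Collapse of the scale is a serious risk, though not an established result. Instead, define 100% with wild-type cells given forskolin without SAG, and 0% with the same cells under PKA inhibition, confirming clear separation before any knockdowns are scored. The SAG-treated mutant belongs on that scale as an experimental sample, where it may well read close to SAG-treated wild type.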